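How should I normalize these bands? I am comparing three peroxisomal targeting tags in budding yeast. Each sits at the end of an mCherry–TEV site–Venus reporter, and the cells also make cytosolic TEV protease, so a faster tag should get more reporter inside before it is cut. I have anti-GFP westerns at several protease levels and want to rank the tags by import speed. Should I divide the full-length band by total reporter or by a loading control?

Neither will give a reliable ranking. Peroxisomes import folded complexes, so TEV probably enters on its substrate and keeps cutting, although entry is inferred. Blots can therefore hide even tenfold differences.

Image live cells instead, because mCherry cut off inside stays inside. Locate peroxisomes with Venus, subtract background, and divide mean peroxisomal by mean cytosolic mCherry brightness to get B. The fraction imported before cleavage is f = Bv/(Bv + 1 − v), where v is the peroxisomal share of cell volume, about 0.0085 in glucose. At matched protease levels, higher f means faster import.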